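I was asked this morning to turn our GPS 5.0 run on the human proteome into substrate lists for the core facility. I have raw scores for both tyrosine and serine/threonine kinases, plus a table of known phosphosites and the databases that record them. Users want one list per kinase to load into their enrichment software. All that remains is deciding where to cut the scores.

My instinct is to use high stringency throughout, but that only separates lists if it preferentially removes what they share. If the unshared sites go first, I am left with a common core. I should expect rising overlap for the GPS tyrosine models, even between distant relatives, so the two classes need separate decisions.

I'll keep known sites and cut at false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Each time, I'll divide intersection by union for all pairs, tally kinases with a Jaccard index of about 0.5 or more, and see whether their partners are family members.

Could famous sites be collecting everyone's best scores? That is plausible but unproven. I'll bin sites by database count and run Kolmogorov-Smirnov tests between neighbouring bins to see whether strict-cutoff assignments per site climb.

I expect to land on 15% for tyrosine and 2% for serine/threonine, but overlap and coverage will decide. I'll group inseparable kinases and remind users that distinct lists can still be wrong.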